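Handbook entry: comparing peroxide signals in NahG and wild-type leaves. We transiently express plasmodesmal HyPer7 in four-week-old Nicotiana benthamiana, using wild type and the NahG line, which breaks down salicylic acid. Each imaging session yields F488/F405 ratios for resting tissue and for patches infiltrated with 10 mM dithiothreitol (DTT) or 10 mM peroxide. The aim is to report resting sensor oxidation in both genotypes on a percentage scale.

Most people would zero each genotype on its own DTT ratio. However, DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, so that zero understates oxidation.

1. Compare DTT with mock infiltration at three minutes in each genotype, because resting ratios give no warning.
2. Wherever DTT fails to lower the ratio, co-express plasmodesmata-targeted ascorbate peroxidase to remove peroxide. Omit DTT, which can reoxidise this tissue.
3. Accept that minimum only if it reproducibly falls below an enzyme-free control, since altered backgrounds may respond differently.
4. Otherwise, provided maxima are similar, use wild-type endpoints throughout and label the scale wild-type-referenced.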